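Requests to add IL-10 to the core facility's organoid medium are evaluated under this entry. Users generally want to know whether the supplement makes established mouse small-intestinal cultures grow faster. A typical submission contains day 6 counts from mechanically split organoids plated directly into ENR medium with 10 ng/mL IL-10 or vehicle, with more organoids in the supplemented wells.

A quick reading would credit IL-10 with faster growth when it may only have helped more fragments survive splitting. IL-10 improves establishment when given immediately, but not after a delay. IFNγ has the reverse bias, reducing establishment even at 0.25 ng/mL unless fragments recover first. Vehicle wells correct neither interaction with injury.

1. Seed about 100 fragments per 30 µL dome from one pool, so that wells start alike.
2. Give 500 µL of cytokine-free ENR and wait 24 hours, to separate recovery from treatment. Ninety minutes suffices for low-dose IFNγ, but each cytokine needs its own check.
3. Count the organoids, then add IL-10 or vehicle, so that later changes have a baseline.
4. Treat for four days, refreshing after two. Keep this limit especially for any IFNγ comparison, where five days can deplete stem cells.
5. Measure area on day 6, because number mostly reflects establishment.
6. Include immediately dosed IL-10 and vehicle wells, since the timing evidence is limited. Compare viable organoids per fragment seeded, and report a gain confined to immediate dosing as improved establishment.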